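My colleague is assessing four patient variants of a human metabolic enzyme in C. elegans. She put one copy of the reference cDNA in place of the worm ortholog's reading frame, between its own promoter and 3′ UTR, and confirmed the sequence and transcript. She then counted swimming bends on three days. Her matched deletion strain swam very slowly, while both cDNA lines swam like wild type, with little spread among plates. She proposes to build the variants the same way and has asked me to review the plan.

The plan is sound, and she should keep her construct.

This kind of replacement causes trouble when the reference cDNA is present and transcribed but the animals still resemble the null. That can happen even with a protein able to do the job at single copy. PTEN at daf-18 is the known example, and its working arrangement is native promoter, GFP::T2A, PTEN and unc-54 3′ UTR, with the selection cassette left downstream. Her reference lines, however, already swim like wild type while the deletion is clearly impaired. Her locus therefore supplies enough working enzyme for this assay. Rebuilding would cost time and discard native 3′ UTR regulation for no benefit.

She can proceed in the ordinary way.

1. She should introduce each variant into exactly the construct she has, with the same promoter, UTR and marker status, so that only the coding change differs.

2. She should also build a known inactive form of the enzyme. It ought to swim like the deletion, confirming that rescue requires the enzyme's activity.

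3. She should sequence every insert and both junctions, and keep independent lines where she can.

4. She should assay age-matched variants, reference, wild type and deletion together on the same day, scoring blind to genotype and repeating on other days.

5. She should average bends per minute for each plate and use plates as replicates. Each variant is compared with the human reference strain, since comparison with wild type alone would mix the variant's effect with any species difference.

A variant near the deletion has lost most of the function measured here, and one reproducibly between deletion and reference has lost some. A variant that matches the reference shows no defect in this assay, although that alone does not prove it harmless in people.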